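Glance at an unexplained peak in an enzyme's crystal map, and you might announce a reaction intermediate. Yet the crystal may hold only substrate and product. If you model the product in its relaxed pose when it actually retains its just-reacted one, the leftover density looks like new chemistry.

Muscle MRI offers a similar trap. To estimate fibre size, analysts often fix how fast water would diffuse without obstacles. Set that too high, and the water seems badly hemmed in, so the fit shrinks the fibres. The diameters still look realistic.

Both times, an error in what was assumed comes back looking like a finding. Now consider a routine job.

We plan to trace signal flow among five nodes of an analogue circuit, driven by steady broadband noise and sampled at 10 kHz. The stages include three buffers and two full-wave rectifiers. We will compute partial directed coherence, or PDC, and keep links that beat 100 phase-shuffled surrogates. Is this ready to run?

Again, something has been settled before fitting, and the free quantities must cover for it. Our counterpart of the pose, or the diffusion rate, is PDC's assumption of linear coupling, which rectifiers violate. The model probably patches the gap with signals from other nodes, and our phantom intermediate would be a wire that doesn't exist.

A few nonlinear stages can produce false links across an entire network. Shuffling probably destroys the proxy relationships too, letting them pass as significant. Not every lab sees this, so treat it as a suspicion to test.

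Unlike the MRI analysts, we have no single number to recalibrate. Add a nonlinear measure, partial mutual information on mixed embedding, with lags spanning all plausible delays. If PDC is far denser and disagrees, distrust its whole diagram. The second measure can stumble when coupling is frequency-specific, so first try both on about 100 simulations of known circuits, requiring absent links to appear no more often than roughly your significance level.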